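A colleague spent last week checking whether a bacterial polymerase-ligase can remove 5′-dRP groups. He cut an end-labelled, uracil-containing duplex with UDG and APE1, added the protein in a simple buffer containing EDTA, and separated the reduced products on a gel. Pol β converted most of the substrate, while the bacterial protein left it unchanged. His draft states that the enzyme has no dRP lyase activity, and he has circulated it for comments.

That conclusion could deny the enzyme an activity it actually has. The digested DNA contains a single-nucleotide gap, and nothing in this reaction can fill it. Bacillus subtilis LigD shows release only after filling, while Pol β needs none, so the positive control cannot exclude a false negative. Whether other enzymes share the requirement is uncertain, and two additions would test it here.

First, rerun the digested, 3′-labelled duplex in 0.6 mM MnCl₂ without excess chelator. Set a nucleotide-free reaction beside reactions containing the templated dNTP or NTP at 10 µM.

Second, bypass synthesis. Anneal two abutting strands across the whole template, with one surplus, unpaired, 5′-phosphorylated deoxyuridine on the labelled downstream strand, and treat with UDG only. Test this without nucleotides, both with and without manganese.

For each, begin with 60 nM enzyme for 30 minutes at 30°C, then stabilise with 100 mM fresh NaBH₄ on ice. Count adenylated and alkali-stable sealed DNA along with the 5′-phosphate product, allowing for spontaneous loss. Until then, the draft can claim only that no release was detected at an unfilled gap.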